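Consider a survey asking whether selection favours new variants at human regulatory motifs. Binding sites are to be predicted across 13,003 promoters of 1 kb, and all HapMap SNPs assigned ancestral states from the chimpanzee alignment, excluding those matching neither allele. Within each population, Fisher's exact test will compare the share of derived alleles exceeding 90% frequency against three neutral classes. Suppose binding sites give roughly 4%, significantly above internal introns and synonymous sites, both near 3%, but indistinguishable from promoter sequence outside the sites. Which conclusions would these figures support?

Your most informative comparison is with the surrounding promoter, because it shares the binding sites' location and much of their composition and genotyping history. The other two classes differ in ways that each processing step can turn into a signal.

The chimpanzee alignment assigns ancestry, but it also imports chimpanzee mutations. If a methylated CpG mutated in that lineage and independently in humans, the common ancestral allele looks derived, and your exclusion rule misses it because the chimpanzee base still matches one allele. Roughly, if a tenth of methylated CpG SNPs are reversed and a quarter of those have a minor allele below 10%, they gain two or three percentage points. Explaining your one-point gap would then require such SNPs to make up about 40 percentage points more of the promoter class than of the controls. That is unlikely, since promoter CpG islands are largely unmethylated, whereas synonymous sites are rich in methylated CpGs.

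HapMap also filters variants by how they were discovered, and motif prediction filters them by sequence. Uneven SNP discovery, or biased gene conversion in GC-rich DNA, could plausibly shift a regional figure by some or all of one point. Imperfect prediction also mixes functional and inert bases in both promoter classes, which could hide a small real difference between them.

These figures would support a modest excess of high-frequency derived alleles in promoters generally, relative to introns and synonymous sites. They would give no evidence that selection favours new variants in the predicted motifs specifically, although they would not exclude it. Promoter-wide selection or hitchhiking remains possible, but so do neutral regional effects. Report the binding-site versus promoter difference with its confidence interval, and check the regional excess using uniformly sequenced variants, a second outgroup and matched mutation types before attributing it to selection.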